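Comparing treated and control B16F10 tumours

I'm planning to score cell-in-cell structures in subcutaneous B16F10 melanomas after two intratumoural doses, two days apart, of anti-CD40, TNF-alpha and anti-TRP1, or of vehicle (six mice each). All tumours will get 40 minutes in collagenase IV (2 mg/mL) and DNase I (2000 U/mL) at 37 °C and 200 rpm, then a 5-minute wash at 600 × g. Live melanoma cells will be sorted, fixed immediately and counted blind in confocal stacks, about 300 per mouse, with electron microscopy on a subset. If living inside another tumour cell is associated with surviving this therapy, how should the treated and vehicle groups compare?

Let's put two clocks side by side. Handling could create these structures, since detached tumour cells can invade one another and pelleting pushes them together. But complete engulfment generally needs sustained adhesion over roughly one to several hours. We allow 40 minutes of shaking, which disrupts contacts, five minutes in a pellet, and then sorting and fixation. The tumour has had days. To fake the result, handling would also have to act much more strongly on treated cells. We might get a small background, and keeping cells cold while they await sorting will limit it. Simple adhering doublets should be distinguishable in the stacks and by electron microscopy.

We could also lose real structures through tight size or singlet gates. An enclosed pair is still one roughly round object, only about a quarter wider if its volume doubles, so generous, identical gates should retain most.

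We should therefore expect a higher fraction of cell-in-cell structures among live melanoma cells from treated tumours than from vehicle tumours. As a rough illustration, 2% versus 10% would be 6 versus 30 per mouse, which is readily countable. That would support an association with survival, though it would not distinguish induction by therapy from preferential survival of existing structures.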